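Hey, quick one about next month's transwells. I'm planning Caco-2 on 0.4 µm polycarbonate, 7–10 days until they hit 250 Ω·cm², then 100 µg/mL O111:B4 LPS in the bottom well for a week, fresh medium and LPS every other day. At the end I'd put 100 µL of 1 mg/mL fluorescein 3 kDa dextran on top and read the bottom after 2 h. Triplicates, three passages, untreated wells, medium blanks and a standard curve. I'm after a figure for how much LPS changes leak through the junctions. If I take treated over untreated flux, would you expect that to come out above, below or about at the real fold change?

The ratio reflects junctional leak provided that both groups give the same fluorescence per molecule and little signal arrives by other routes. At a rough permeability of 10⁻⁷ to 10⁻⁶ cm/s, a 0.33 cm² insert passes about 0.2–2% of the dose in two hours. That is readily measured without depleting the donor. Polycarbonate binds little dextran, and the bare filter is far more permeable than the monolayer, so it should barely compress a severalfold change.

The label could add a second route, because free fluorescein crosses more readily than dextran. Together with transcytosis, this would add a shared background and pull the ratio towards one. A background making up half the control signal would turn a true doubling into 1.5-fold, whereas a tenth would give 1.9-fold. With purified dextran and slow fluid-phase transcytosis, the smaller error is more plausible.

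LPS at this high dose could also do more than signal. Its calcium binding is negligible, since roughly tens of micromolar binding sites face 1.8 mM calcium. Cell death could open holes and inflate the ratio, but Caco-2 cells generally respond weakly to LPS and tolerate it well, so substantial cell loss is not the expected outcome.

Finally, the bottom medium could alter the reading. Anionic LPS has little reason to bind the anionic tracer, but fluorescein dims with acidity. A fall from pH 7.4 to 7.0 costs roughly 10–15%, which matters only if the groups are read in differently spent media. Fresh buffer in both chambers removes that difference.

Treated over untreated flux should therefore come out at about the real fold change, which may itself be modest. Run the assay in matched fresh buffer at pH 7.4, subtract blanks before dividing, and confirm with an endpoint nuclear stain that the monolayers remain complete.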